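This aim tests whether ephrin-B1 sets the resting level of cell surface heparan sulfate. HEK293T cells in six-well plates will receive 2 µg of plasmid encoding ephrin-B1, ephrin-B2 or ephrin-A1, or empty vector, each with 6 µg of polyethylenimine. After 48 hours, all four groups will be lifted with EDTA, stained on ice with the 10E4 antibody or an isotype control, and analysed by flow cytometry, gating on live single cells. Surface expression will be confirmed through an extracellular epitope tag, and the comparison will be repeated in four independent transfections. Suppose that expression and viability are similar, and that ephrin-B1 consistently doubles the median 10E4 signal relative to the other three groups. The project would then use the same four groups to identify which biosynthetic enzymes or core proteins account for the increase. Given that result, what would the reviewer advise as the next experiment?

A doubling across four independent transfections is unlikely to be noise. Similar expression and viability make unequal delivery or toxicity poor explanations, and gating on live single cells excludes sticky dead cells and clumps. Lifting with EDTA spares the core proteins that trypsin would cut, while staining on ice limits internalisation. I would accept that the ephrin-B1 cells display more 10E4 epitope at harvest than the other groups.

The aim concerns the resting level, however, so what has happened to that heparan sulfate over the preceding two days? Every well received 6 µg of polyethylenimine. This polycation and its DNA complexes bind heparan sulfate, and enter cells together with the proteoglycans that carry it. Some surface chains may therefore have been pulled inside and degraded, and others may be coated with polymer that obstructs the antibody. Resynthesis might have restored the surface by 48 hours, but nothing here shows that, because even the empty vector group was exposed.

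Suppose untouched cells would read 100 and transfection lowers them to 40. If ephrin-B1 reduces uptake of the complexes or speeds recycling, its cells might read 80. That would be a reproducible doubling, specific to one ephrin, without any change in the resting level. A search through enzymes and core proteins in the same four groups would carry the same ambiguity, and could spend months explaining recovery from a reagent. I do not know that this is happening, but the binding is well established and the test is cheap.

As the reviewer, I would advise postponing the search and repeating the comparison with untransfected cells that never meet polyethylenimine, harvested and stained alongside. If they match the empty vector group and ephrin-B1 doubles the signal over both, the search has a reasonable basis. If they sit well above the empty vector group, the baseline was disturbed, and the effect must be shown without polyethylenimine, for example in a stable inducible line, before its mechanism is pursued.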